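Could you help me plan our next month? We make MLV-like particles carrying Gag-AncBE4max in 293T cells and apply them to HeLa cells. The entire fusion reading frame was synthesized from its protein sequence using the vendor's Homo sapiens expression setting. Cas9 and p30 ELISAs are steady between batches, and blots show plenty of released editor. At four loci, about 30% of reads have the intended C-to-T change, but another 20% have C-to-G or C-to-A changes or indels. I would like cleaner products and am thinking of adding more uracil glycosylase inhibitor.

Your inhibitor experiment is the right next step. When a fusion inherits its Gag DNA directly from the virus, I first ask for that segment to be rewritten in human codons, because it can restrict the supply of the attached editor and make a good enzyme look weak. Your whole reading frame was designed for human expression, Gag included, so there is no native sequence left to fix. Your byproducts also point toward uracil excision after successful deamination.

1. Express extra inhibitor in the recipient cells at two or three levels, with an empty-vector control.
2. Treat every group with the same particle batch and dose for each locus, so that editor input stays constant.
3. Sequence all four loci in independent replicates. Calculate purity as intended C-to-T reads divided by all edited reads, and compare conditions within each locus.
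4. Track viability and absolute editing as well.

If purity improves, adopt the lowest effective inhibitor level. Otherwise, confirm that the inhibitor was present when the particles arrived before dismissing uracil repair.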